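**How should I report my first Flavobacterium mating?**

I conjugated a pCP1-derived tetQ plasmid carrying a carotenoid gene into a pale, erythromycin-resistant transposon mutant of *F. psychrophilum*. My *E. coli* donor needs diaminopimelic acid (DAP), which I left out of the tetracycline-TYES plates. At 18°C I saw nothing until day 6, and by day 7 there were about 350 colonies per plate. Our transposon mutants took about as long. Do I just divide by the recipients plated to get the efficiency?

Hold off, because those plates do not yet show that any plasmid moved. On tetracycline-TYES, *F. psychrophilum* can give hundreds of colonies at days 6–7 even after mating with an empty donor. They are recipients, so leaving out DAP does nothing to them. The timing is no comfort either, since the 5–7 days needed for real erythromycin-selected mutants overlaps this background.

Here is what I would do.

1. Change the marker, which will help more than anything else. Put aac(6′)-aph(2″) in place of the tetQ coding region, leave its expression signals alone, and use TYES with 10 µg/mL gentamicin. This is compatible with your mutant's erythromycin resistance.
2. Set up two matings, one with your construct and one with the same donor strain without it. Use equal cell numbers, one batch of plates and the same incubation.
3. Look every day. Transconjugants usually come up on day 3 or 4, sometimes day 5, and the control should have none. Pick while it is still bare. If the two look alike, the selection has told you nothing.
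4. Restreak your picks next to the unmated mutant, then miniprep them. Skip PCR straight off the first plate, where leftover donor DNA can give a band.
5. Report (colonies × fraction confirmed) / (fraction plated × total viable recipients).

You can screen your present colonies while you clone, but you may find nothing. If 30 random picks are all negative, that only puts the real share below about 10% with 95% confidence. I would not adjust mating conditions or judge pigment rescue from these plates.

If you are stuck with tetQ, titrate the drug against the empty-donor mating at your actual plating density for the whole week. Nobody has established why it leaks, and the evidence is limited to one strain and medium. If your control stays bare and your minipreps contain the plasmid, tetracycline is fine for you.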